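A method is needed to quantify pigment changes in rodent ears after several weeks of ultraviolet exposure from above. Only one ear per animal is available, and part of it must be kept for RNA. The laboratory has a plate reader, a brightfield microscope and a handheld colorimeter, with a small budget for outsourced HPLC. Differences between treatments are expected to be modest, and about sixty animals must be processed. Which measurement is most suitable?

Fontana-Masson staining with image analysis of ear cross sections is the best fit. Overhead exposure increases pigment in the upper epidermis, and sections let you measure that layer alone. Whole tissue assays mix it with dermal, follicular and underside melanin, which can swamp a modest difference.

At collection, split each ear from base to tip in the same way. Snap freeze one half or place it in RNAlater. Ink the upper surface of the other, fix it flat in neutral buffered formalin for about 24 hours, and embed it on edge. Cut three 5 µm sections at least 100 µm apart. Sixty animals is manageable with all three on one slide, provided each staining batch contains every treatment group and a common control section. Time the silver and gold steps, and choose a silver incubation short enough that granules remain distinct.

Photograph about five fields per section at a consistent distance from the tip, with fixed illumination and exposure. Using coded images and one threshold in ImageJ or QuPath, measure melanin area per millimeter of epidermal length, since ultraviolet thickening distorts percent area. Exclude follicles, score the dermis separately, and average to one value per animal. Avoid using the underside as a reference, because in C57BL/6J mice repeated UVB can lower its dermal melanin while raising it on top, exaggerating the gain. Other strains and species may differ, so compare each face and their sum with unirradiated controls.

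The colorimeter is a worthwhile addition for weekly L* readings if its aperture fits the ear. Use a constant backing and light pressure, and remember that redness also lowers L*. Dissolving tissue in hot sodium hydroxide and reading absorbance near 490 nm is quicker than histology, but suits only large changes in total pigment. HPLC is preferable when the question concerns eumelanin versus pheomelanin, so reserve that budget for a subset and freeze a small punch if this is likely.

Before committing all sixty, stain a few ears from exposed and unexposed animals to confirm that the assay separates them clearly.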